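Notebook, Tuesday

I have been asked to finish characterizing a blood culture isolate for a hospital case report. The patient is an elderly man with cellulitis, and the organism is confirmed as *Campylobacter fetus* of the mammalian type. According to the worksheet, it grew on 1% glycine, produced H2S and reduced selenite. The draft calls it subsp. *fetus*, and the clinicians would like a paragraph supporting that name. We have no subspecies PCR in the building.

What catches my eye is that glycine was tried at just one concentration, and it is one that both subspecies can tolerate. Subsp. *venerealis* may keep growing up to 1.1%. Its biovar intermedius also makes H2S and reduces selenite, so everything on this worksheet fits either name. A human bloodstream source makes *fetus* likelier, but I need to see growth above 1.1% before I say the bench work supports it.

I will make six 200 mL lots of blood agar containing 0, 2.0, 2.2, 2.4, 2.6 and 3.0 g of glycine. That gives me 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. The 200 mL has to include the blood, or I will dilute my 1.2% plate toward the very limit I am trying to clear.

I also need to borrow genotyped *fetus*, classical *venerealis* and intermedius strains. The evidence behind the threshold is slim and my spacing is unvalidated, so these are my check. Unless all three grow without glycine and only *fetus* gets past 1.1%, I cannot interpret the run.

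Everything goes onto duplicate plates from McFarland 1 suspensions, then into microaerobic jars at 37°C for about three days. I will write down each strain's highest level with definite growth, and redo selenite and H2S in cysteine medium alongside. I will skip 42.5°C, since that test is erratic.

If the isolate reaches 1.2% or more with both reactions positive, I can write "presumptive subsp. *fetus*" and list the levels tested. If it stops sooner, two positives suggest intermedius and two negatives suggest classical *venerealis*. Either would go to a reference laboratory for genetic typing. Anything marginal or mismatched gets repeated.

For today, I will change the draft to "*C. fetus*, subspecies undetermined; *venerealis* not excluded."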